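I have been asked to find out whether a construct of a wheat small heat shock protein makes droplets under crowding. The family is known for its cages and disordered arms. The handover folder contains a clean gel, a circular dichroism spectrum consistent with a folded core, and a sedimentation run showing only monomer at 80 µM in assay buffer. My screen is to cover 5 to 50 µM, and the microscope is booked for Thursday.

If this construct came as stable cages, PEG might clump them with their arms still buried, and I would need to dissociate them in urea beforehand. However, it sediments as a monomer even above my highest working concentration, so there is nothing to dismantle. Adding urea would only make condensation harder to see. I will mix the protein directly with PEG and salt, include a sample without PEG, and look under the microscope after fifteen minutes. If I find spheres, I will watch whether they fuse.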